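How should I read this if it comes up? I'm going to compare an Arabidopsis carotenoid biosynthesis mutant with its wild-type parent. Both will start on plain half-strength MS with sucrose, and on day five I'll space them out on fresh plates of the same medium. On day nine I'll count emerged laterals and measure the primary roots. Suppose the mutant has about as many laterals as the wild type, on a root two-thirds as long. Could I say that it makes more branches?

No. That would be a shorter root carrying a similar number of emerged laterals.

Equal totals can be deceptive when seedlings are moved onto fluridone, because a gain on root formed before treatment can offset a loss on root formed during it. In that setting you would mark the tip and score the two portions separately. Your seedlings move between identical plates, and the mutant carries its defect from the start. There is no pretreatment portion, so the ordinary whole-root comparison is right.

Record total emerged laterals and primary root length for every seedling, and calculate each seedling's density from them. Compare the genotypes on all three, with confidence intervals and replicate plates. In your example, the same count divided by two-thirds of the length gives one and a half times the density, so length accounts for the whole difference.

If you get that result, report that the mutant has a shorter primary root and consequently a higher density, with no detectable increase in emerged lateral number.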